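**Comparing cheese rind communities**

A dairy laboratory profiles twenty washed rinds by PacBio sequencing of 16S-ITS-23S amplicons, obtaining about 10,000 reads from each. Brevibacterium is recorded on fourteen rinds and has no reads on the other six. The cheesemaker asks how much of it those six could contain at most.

The quick answer, 3/10,000 or 0.03%, could be over a hundredfold too low because it assumes unbiased recovery. This technique can miss a genus forming a tenth of one community yet detect it in another, so neither depth nor the fourteen positives sets a limit.

Report non-detection without a percentage. To obtain one, retest the extracts by genus-specific and total bacterial qPCR, with known positives and extraction blanks. If they remain negative, quote the validated detection limit as a share of 16S copies. Findings on dropout vary between laboratories, so check locally with a defined mixture of rind strains.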